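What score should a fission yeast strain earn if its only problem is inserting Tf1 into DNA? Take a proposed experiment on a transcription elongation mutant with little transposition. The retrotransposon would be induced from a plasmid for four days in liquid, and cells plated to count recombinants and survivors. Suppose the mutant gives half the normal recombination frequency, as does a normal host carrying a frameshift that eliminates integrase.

Recombinant colonies arise when Tf1 is expressed and copied into cDNA, and that copy recombines to yield a selectable cell. After correcting for dilution, define

R = recombinants / viable cells, and S = R / R(wild type).

If integrase were irrelevant to recombination, blocking integration would leave S at 1. For plasmid-expressed Tf1 in fission yeast, however, S is about 1/2 with the frameshift and about 2/3 with stable, catalytically dead integrase.

Now define Q = S(host) / S(control). Our supposed host has Q = 1 against the frameshift, but roughly (1/2)/(2/3) = 3/4 against dead integrase. The first denominator would hide a shortfall of a quarter.

Both denominators must therefore be measured alongside wild type, with one reporter and at least three independent isolates each. Require background transposition from both mutants and normal integrase levels from the active-site mutant. Divide by the active-site score if it is reproducibly higher.

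Because Q does not measure expression, also immunoblot integrase and the structural protein Gag, setting the host aside if either is halved or worse. If Q falls below 1 by more than replicate scatter, measure cDNA before assigning the blocked step.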